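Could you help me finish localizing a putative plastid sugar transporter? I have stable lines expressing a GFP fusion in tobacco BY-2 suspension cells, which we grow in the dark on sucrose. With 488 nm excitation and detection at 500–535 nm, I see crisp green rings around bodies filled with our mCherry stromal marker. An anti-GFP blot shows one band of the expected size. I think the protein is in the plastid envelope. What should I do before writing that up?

Your cells are dark-grown BY-2, so their plastids are non-green and have neither chlorophyll nor developed thylakoids. Green rings are suspect in photosynthetic cells, where chloroplast autofluorescence can outline the organelle at these very settings. There, you would need lifetime or spectral measurements to show that the outline was GFP. Your culture has no chloroplasts to produce that signal, so you can read the rings in the usual way and proceed with ordinary colocalization.

1. Include the routine controls. Image untransformed cells and cells carrying each label alone, keeping power, gain and display settings the same, to establish background and bleed-through.
2. Choose several independent lines and favor cells with modest expression. Too much membrane protein can distort the envelope or accumulate in other compartments.
3. Acquire GFP and mCherry sequentially, with the pinhole near one Airy unit and no saturated pixels. Your present GFP wavelengths are suitable. Switch channels line by line, because plastids move.
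4. Collect short z-stacks and draw intensity profiles through the middle of well-separated plastids. An envelope protein should give two green peaks flanking the stromal signal.
5. Coexpress the fusion with a red envelope marker in place of the stromal one. This is your most informative experiment, since it tests whether the two proteins follow the same contour, including any stromules.
6. Compare it separately with endoplasmic reticulum and cytosolic markers. Both compartments can hug plastids, but their signals continue into a network or into cytoplasmic strands.

If the fusion follows the envelope marker across your lines, report it as localized to the plastid envelope in BY-2 cells, and include the blot as evidence that it is intact. Leave the choice between inner and outer membrane open, because conventional confocal imaging cannot resolve them.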